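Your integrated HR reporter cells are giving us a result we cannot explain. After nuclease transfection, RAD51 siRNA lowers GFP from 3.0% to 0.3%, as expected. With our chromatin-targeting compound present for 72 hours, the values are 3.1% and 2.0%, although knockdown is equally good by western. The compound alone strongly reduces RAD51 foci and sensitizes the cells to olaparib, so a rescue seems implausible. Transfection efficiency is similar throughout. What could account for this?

My best bet is that the compound adds green events independently of the nuclease, masking real inhibition. RAD51 knockdown removes 2.7 percentage points in vehicle but only 1.1 with compound. If it still removes 90% of HR and the signals simply add, your numbers fit about 1.2% true HR on top of 1.9% background. That would be roughly 60% inhibition, consistent with your foci and olaparib results.

The quickest test is to treat reporter cells without nuclease, and parental cells without reporter, for the same 72 hours. Include vehicle, both siRNAs and a viability dye. I would consider these causes, in order:

1. The compound may switch on the integrated reporter, perhaps by revealing previously recombined copies that were silent or too dim to count, or by causing breaks there. Uncut reporter cells would turn green, while parental cells would not. If so, report the result as confounded, since subtracting a matched uncut value for every condition gives only a rough estimate. You can try a fresh subclone with low background under treatment. Sorting untreated GFP-negative cells won't remove silent recombinants.

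2. It may fluoresce or make cells autofluorescent, as enlarged or stressed cells often are. Parental cells would then turn green too. Replot your existing files as GFP against PE, and gate out any dim diagonal population.

3. If the extra signal requires nuclease, the compound may increase nuclease expression or access to the cut site, which equal transfection efficiency doesn't exclude. Check nuclease levels and cutting by qPCR across the site. More cutting alone should preserve the tenfold knockdown effect, however, so you would also need a RAD51-independent route to GFP. Whether single-strand annealing can provide one depends on the construct, and in standard DR-GFP its product is not fluorescent.

If uncut background rises, remeasure HR in parental cells with a pre-cut, non-replicating reporter plasmid and its donor. Pretreat for two hours, cotransfect a marker and read at 24 hours, checking that the cell cycle is unchanged. Normalize each treatment to a parallel intact reporter to correct for expression effects. Plasmids lack native chromatin, so a drop supports chromosomal inhibition without proving it.

To identify the extra signal, sort the green cells from the compound plus siRNA condition and test for restored GFP by PCR and sequencing. For the next drug experiment, try limiting exposure to the first 24 to 36 hours after transfection, then washing out. If background persists, quantify the repair product directly in genomic DNA, with matched uncut controls.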